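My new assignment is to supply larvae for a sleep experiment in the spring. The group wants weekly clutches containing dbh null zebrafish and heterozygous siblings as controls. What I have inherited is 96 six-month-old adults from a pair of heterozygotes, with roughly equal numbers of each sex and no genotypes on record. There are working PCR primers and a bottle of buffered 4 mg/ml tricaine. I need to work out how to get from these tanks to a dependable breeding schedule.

I must clip these adults in 0.08 mg/ml tricaine, starting with the very first one I net. The everyday 0.16 mg/ml often kills dbh−/− adults, while half that lets them live. My future mothers are among those homozygotes and look like everyone else. If I tried the normal bath first, their siblings would wake up nicely and reassure me while I put the whole larval supply at risk.

First comes the dilution. For 200 ml, I need 0.08 × 200 ÷ 4 = 4 ml of stock, plus 196 ml of system water.

Next I will take the fish through individually, cutting when each has lost its balance and ignores a soft tail pinch while its gill covers keep a steady rhythm. I should book extra time, because I will not add drug for the slow ones. Nothing between the two doses is known to be safe. Any fish that keeps reacting goes back unclipped until our vet and I agree on another approach.

Each clipped fish goes directly into its own numbered tank of clean system water, with a gill flush if its breathing stumbles. I will see it swimming properly, then look again that evening and the next morning.

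Then I run the PCR, including any dead fish. I expect 96/4 = 24 homozygotes, with a standard deviation of √(3 × 96/16), about four, so perhaps a dozen mutant females. The dose is only one lab's working experience, so I will tabulate losses and recovery times by genotype. Losses mainly among mutants would point to my procedure.

Finally, I will pair homozygous females, which are fertile, with heterozygous males, giving half null larvae and half controls. Homozygous adults sometimes die during or soon after mating, so I will hold spare females, handle them as little as possible and check them after every spawning. The line itself I will keep going through heterozygotes.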